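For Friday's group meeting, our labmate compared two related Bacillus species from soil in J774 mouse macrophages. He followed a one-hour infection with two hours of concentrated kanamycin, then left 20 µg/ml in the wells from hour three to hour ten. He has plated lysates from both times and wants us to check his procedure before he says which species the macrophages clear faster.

Those last seven hours of kanamycin could decide his answer. The drug enters macrophages, where even this low dose can suppress the more sensitive species and mimic faster clearance. He should rerun the experiment, ending the two-hour kill with three warm washes and using medium free of all antibiotics thereafter. Supernatants plated after washing, at intervals, and at hour ten will show whether extracellular bacteria remain scarce relative to each well's lysate count. If they do, he can compare final-to-baseline ratios. A gap that requires kanamycin and follows sensitivity should be distrusted.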